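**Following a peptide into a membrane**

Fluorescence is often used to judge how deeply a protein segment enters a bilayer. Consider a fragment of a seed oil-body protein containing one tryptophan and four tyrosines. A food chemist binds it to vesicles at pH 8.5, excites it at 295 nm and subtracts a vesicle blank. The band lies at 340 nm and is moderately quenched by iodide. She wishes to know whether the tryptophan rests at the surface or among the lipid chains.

A surface location is only one explanation. A deeply buried tryptophan accompanied by tyrosinate can give much the same data. Although free tyrosine ionizes near pH 10.5, some protein environments lower its pKa to 7-8, and the anion absorbs at 295 nm and emits at 340-345 nm. The two emissions can merge into one band, while the initial quenching slope averages them according to their intensities.

The essential control is the same fragment with phenylalanine in place of tryptophan. It is measured with identical peptide and lipid concentrations, pH and instrument settings. If it binds normally and barely emits, conventional analysis is justified.

Appreciable emission calls for a titration of absorbance at 295 nm against pH, with free tyrosine for comparison. A rise near the working pH supports tyrosinate, although impurities, scattering and structural changes must be excluded. Subtracting the control gives only an estimate.

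The site is then better observed by substituting 7-azatryptophan, exciting at 310 nm and repeating the quenching near 380 nm. The unlabelled fragment should give no band, and the labelled fragment should retain its membrane binding.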